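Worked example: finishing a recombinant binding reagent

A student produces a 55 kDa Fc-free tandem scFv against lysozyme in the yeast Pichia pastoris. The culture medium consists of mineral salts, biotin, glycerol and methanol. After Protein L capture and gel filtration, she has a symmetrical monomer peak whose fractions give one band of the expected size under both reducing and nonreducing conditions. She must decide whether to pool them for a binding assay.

Her decision depends on what entered the culture. With bovine serum or plasma, Protein L can carry along IgG, albumin bound to product, and a 50 kDa kappa species that gel filtration fails to separate from monomer. Such preparations may need Protein G to trap IgG while the fragment flows past.

This yeast medium contains no bovine protein, so a Protein G column would only add handling losses. The ordinary interpretation of her chromatogram and gels stands. She should combine the central monomer fractions, measure their concentration and proceed to the assay.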